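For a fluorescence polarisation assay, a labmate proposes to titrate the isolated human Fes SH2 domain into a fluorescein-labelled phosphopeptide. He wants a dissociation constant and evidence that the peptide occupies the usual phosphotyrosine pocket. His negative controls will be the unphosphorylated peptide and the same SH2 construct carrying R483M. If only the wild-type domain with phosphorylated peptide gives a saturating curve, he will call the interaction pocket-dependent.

The controls suit the question. R483M needs extra care when someone uses it to explain a fall in Fes kinase activity, because it also shifts NMR signals on the isolated SH2 domain's kinase-activating face. Here the construct contains no kinase domain, and binding is the only quantity being measured. R483M abolishes phosphotyrosine binding, which is exactly what this control has to do.

He should keep the labelled peptide at a fixed concentration well below the expected dissociation constant, and titrate both proteins over the same range in the same buffer. Once the wells reach equilibrium, he can read them, convert polarisation to anisotropy and fit the wild-type data to a single-site binding curve. Peptide-only wells provide the baseline, while the mutant series reveals any nonspecific rise at high protein concentration.

Saturation with wild type, together with flat curves for both controls, supports binding through the phosphotyrosine pocket. He should run the assay as proposed.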